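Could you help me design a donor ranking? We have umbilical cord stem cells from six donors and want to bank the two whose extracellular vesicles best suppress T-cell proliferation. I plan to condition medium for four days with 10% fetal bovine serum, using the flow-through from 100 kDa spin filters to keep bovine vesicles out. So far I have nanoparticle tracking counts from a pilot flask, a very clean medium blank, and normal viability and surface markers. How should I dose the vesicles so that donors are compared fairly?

Change the serum preparation before deciding on doses. A 100 kDa membrane holds back most serum protein and roughly half the activity of a growth factor such as TGFβ. Even with 10% filtrate, cord cells can divide more slowly and become less immunomodulatory within two days, while viability and markers look normal. Your ranking could end up reflecting how well each donor tolerates deprivation.

Polyethylene glycol (PEG) precipitation clears about as many particles and leaves around four times as much protein.

1. Make sterile 50% w/v PEG 6000. For a final percentage c, add a stock volume equal to serum volume × c/(50 − c). Start at 10%, which takes 50 mL for 200 mL of serum.
2. Mix, leave overnight at 4°C, and centrifuge at 1,500 × g for 30 minutes.
3. Sterile-filter the supernatant and use it at 5%. This supplies the equivalent of 4% original serum and up to 0.5% PEG.
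4. Measure particles and protein before and after treatment, correcting for dilution. Percent particles removed divided by percent protein lost should be around two. If too many particles remain, find the lowest sufficient PEG concentration between 10% and 16%.
5. Count each donor's cells over four days alongside cultures in 4% untreated serum.
6. Process conditioned and cell-free media identically. The difference in particle counts estimates yield, and their ratio indicates purity.
7. Dose the T cells with a series of matched, background-subtracted particle numbers. Include the cell-free preparation and a PEG-only control, then rank donors by their dose-response curves.

Step 5 matters because this recipe rests on one laboratory's work with one stem cell type, at 5% only. Whether residual PEG alters vesicle formation, cargo or uptake is unknown. If your bank cannot accept that, ultracentrifuge serum diluted to 25% at 120,000 × g for 18 hours and allow for more bovine background.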